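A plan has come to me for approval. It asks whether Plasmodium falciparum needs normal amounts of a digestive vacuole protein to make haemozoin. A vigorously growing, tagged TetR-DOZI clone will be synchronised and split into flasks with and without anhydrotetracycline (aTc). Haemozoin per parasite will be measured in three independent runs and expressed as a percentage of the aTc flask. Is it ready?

That percentage bothers me, because it awards full marks to a sample that has already been tampered with. Whenever a control has travelled partway towards the treated state, the remaining gap understates the effect. Psychologists inducing feelings of detachment find that a supposedly neutral nature video, watched alone in dim light, produces some detachment too.

Here the engineering could be doing what the video does. If the aTc flask already makes too little pigment, withdrawal may add little, and we'd wrongly declare normal protein levels unnecessary. I know of this for transport, where aTc probably fails to restore expression fully. For haemozoin it needs checking.

So, not yet. A vigorous TetR-DOZI clone can still be functionally impaired, and its internal ratio conceals that. I'll add the unmodified parent, with and without aTc, at the same stage. We'll report absolute haemozoin for all four flasks, and calculate clone over parent on aTc, with a confidence interval. Only if that is near one can the aTc flask count as 100%.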